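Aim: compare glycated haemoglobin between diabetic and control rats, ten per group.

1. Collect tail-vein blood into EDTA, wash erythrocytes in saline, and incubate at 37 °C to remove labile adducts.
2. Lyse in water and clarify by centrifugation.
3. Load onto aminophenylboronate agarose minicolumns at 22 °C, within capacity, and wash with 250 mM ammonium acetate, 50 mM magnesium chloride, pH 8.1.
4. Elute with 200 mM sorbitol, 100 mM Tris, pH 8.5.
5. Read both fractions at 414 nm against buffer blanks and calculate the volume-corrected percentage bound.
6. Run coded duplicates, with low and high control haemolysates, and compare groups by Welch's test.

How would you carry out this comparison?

A red cell leaving a diabetic rat carries both stable ketoamine and a reversible glucose adduct reflecting recent blood sugar. Could it gain more during handling? Stable glycation builds over days to weeks, and washing removes the glucose, so I expect very little. In warm saline, the labile adduct dissociates while the ketoamine stays. The starving cell runs down its ATP and may leak slightly, but that should not alter the proportion of its haemoglobin that is glycated.

On lysis, I wonder about rat haemoglobin's tendency to crystallise, particularly when cold and concentrated. Crystals would be lost during clarification. However, water lysis dilutes the protein, no prolonged cold hold is specified, and losses would have to favour the glycated or unglycated form to shift the ratio. Rats also have several haemoglobin variants, which complicate charge-based separations, but boronate recognises the attached sugar's diols and is largely indifferent to those variants.

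On the column, the protein meets alkaline buffer and magnesium, which favour binding, at a controlled temperature and load. Competing glucose has already been washed away. Sorbitol and Tris both interact with boronate, but they arrive only when release is wanted. The two fractions then sit in different buffers, so I consider whether their absorbances are comparable. Oxyhaemoglobin's Soret band should barely change between pH 8.1 and 8.5. Methaemoglobin is more sensitive to pH, but should be minor in fresh lysates. Buffer blanks and volume correction cover the remaining differences, and the control haemolysates should expose column drift.

I would go ahead as planned, comparing the ten animal means per group by Welch's test. I'm fairly confident that the risk of handling distorting the comparison is low, and that the percentage bound will reflect total glycated haemoglobin, as the aim requires.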